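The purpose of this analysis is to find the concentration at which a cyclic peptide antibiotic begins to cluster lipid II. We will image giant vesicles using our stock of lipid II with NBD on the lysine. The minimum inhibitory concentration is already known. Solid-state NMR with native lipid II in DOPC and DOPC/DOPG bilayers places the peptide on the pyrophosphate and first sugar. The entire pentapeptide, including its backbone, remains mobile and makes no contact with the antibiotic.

We will use the existing probe. A lysine dye can hide clustering when a ligand engages the pentapeptide, and a micelle model or side-chain mobility alone would leave that possibility open. Here, measurements in bilayers show that the whole stem is free, so synthesising a tail-labelled probe is unnecessary.

1. We will quantify the stock by phosphate assay and electroform DOPC vesicles containing about 0.4 mol% probe in 300 mM sucrose.
2. We will add vesicles to antibiotic in 300 mM glucose on BSA-coated slides. Final concentrations will form a twofold series spanning the minimum inhibitory concentration, and every preparation will include an untreated sample.
3. We will excite at 488 nm, keeping incubation time and acquisition settings constant so that doses can be compared.
4. We will define a patch before examining treated samples, then score coded images. For each independent preparation, we will divide the number of vesicles with patches by the number examined and plot that fraction against concentration. Onset will be the lowest dose consistently exceeding the untreated value.
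5. We will repeat the series in 1:1 DOPC/DOPG, with and without 1 mM calcium. Membrane charge and calcium can alter assembly, so pure DOPC is insufficient for physiological conclusions.
6. We will examine supported bilayers with and without 1 mol% native lipid II by atomic force microscopy before claiming that the antibiotic itself assembles. Fluorescent patches report only where the lipid is.
7. If no dose produces patches, we will check the vesicles with teixobactin as a positive control and consult the native-lipid images before reporting a negative.
8. We will report onset for each membrane condition beside the minimum inhibitory concentration. Agreement would be consistent with a role for clustering in antibacterial activity, although it would not establish the killing mechanism.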